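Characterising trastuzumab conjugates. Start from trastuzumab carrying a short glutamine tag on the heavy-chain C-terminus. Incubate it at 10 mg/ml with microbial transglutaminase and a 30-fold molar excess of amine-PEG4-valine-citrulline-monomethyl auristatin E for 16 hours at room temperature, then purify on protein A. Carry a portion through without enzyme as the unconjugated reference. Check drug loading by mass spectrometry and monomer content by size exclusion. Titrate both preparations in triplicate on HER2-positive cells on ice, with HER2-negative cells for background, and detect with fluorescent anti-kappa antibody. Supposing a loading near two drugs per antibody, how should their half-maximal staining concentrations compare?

Half-maximal staining depends on how well the Fab arms bind HER2 and how the bound antibody is detected. The first concern is that the linker and drug could obstruct or distort the binding site. However, the tag lies at the far end of the Fc, roughly 10 nm from the antigen-binding loops and separated from them by a flexible hinge. A payload of under 2 kDa has little chance of interfering from there. Modification within the Fab is also unlikely, because the native glutamines of glycosylated IgG1 are poor transglutaminase substrates, and a loading near two fits one drug per tag.

A second concern is that the hydrophobic payload, or enzymatic crosslinking, could create aggregates that alter avidity or raise background. A substantial aggregated fraction would be needed to move the curve appreciably. That is unlikely with only two drugs, a PEG spacer and excess amine competing against crosslinking, and size exclusion and the HER2-negative cells would reveal it. Both preparations also experience the same incubation and protein A elution.

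Detection should be equivalent, since the anti-kappa reagent recognises the unmodified light chain. Staining on ice suppresses internalisation and leaves the auristatin no practical opportunity to affect the cells.

The two preparations should therefore give essentially the same half-maximal staining concentration, with overlapping curves and similar plateaus. As a rough estimate, both will fall in the low nanomolar range, with a ratio near one and any difference within ordinary assay variation of about twofold. Neither should appreciably stain HER2-negative cells.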